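A pulsed-field gel is meant to count a bacterium's large plasmids. Linear ones enter the gel, while circles wait in the well until an enzyme opens them. But an opened circle can land on a linear plasmid of similar length, and you count one where there are two.

Immunologists have a related difficulty. In infected macrophage-like cells, the protein gasdermin D can yield two fragments of almost equal size, only one matching the pore-forming form. Two different antibodies recognise both, so their agreement can endorse an inflated measurement. In each case, the evidence would look much the same for one species or two.

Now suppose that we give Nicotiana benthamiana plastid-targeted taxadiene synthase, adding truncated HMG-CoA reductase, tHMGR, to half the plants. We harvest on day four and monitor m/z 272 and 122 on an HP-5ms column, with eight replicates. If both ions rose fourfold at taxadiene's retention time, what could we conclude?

Again we are trusting one position, and signals that related molecules can share, so an extra species would simply swell the expected one. Retention time is our gel band, and the two ions are our two antibodies. Like the enzyme that opens the circle, the treatment can bring in a second occupant. We could announce a fourfold gain having gained nothing.

And this plant does supply that occupant. HMGR, and tHMGR far more strongly, raises a native compound that nearly coelutes with taxadiene and shares 272, 257, 122 and 107. So express tHMGR without the synthase, take full scans, and look for its extra ions at 218, 203, 175 and 147. Change the oven programme until the compounds separate. Claim a gain only if the resolved peak grows, matches taxadiene's whole spectrum and requires the synthase.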